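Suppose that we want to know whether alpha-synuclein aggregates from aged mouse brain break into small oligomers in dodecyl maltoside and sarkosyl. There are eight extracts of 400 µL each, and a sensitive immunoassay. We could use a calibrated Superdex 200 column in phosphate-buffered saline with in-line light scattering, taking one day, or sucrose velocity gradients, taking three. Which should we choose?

One option carries a sticky sample across a very large solid surface while separating it from its dispersing agent. Under such conditions, travel time can reflect adhesion as much as size. The dispersant also forms particles of its own, which a nonselective detector will register.

Prions show how this can mislead. After treatment with these detergents, they can elute near BSA even when most sediment at hundreds of kilodaltons to megadaltons, as in late disease. They probably sit on the matrix until micelles of about 70 kDa sweep them off, and those micelles can dominate the scattering. Other preparations, including early-infection ones, can be truly small, and laboratories' results are not uniform.

Whether alpha-synuclein behaves likewise has to be tested. If it does, intact aggregates would look like the very fragments we are seeking, and we would wrongly conclude that detergent had broken them up.

Choose the gradients, which give a size estimate independent of any column. Run treated and untreated material alongside monomer and size standards, and include a gradient containing detergent. Match each sample's density to the top of the gradient, so that particles cannot concentrate and reaggregate there. True small oligomers should stay in the upper fractions. Adopt the faster column for later extracts only if its estimate agrees with sedimentation and holds when detergent is added to the running buffer.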